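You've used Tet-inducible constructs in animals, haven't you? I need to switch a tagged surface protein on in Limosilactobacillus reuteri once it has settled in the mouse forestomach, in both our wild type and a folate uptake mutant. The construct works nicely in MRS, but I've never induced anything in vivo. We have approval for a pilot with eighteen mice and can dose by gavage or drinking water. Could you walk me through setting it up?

I haven't, being an AI, but I'd start with anhydrotetracycline (aTc), which is less antibacterial than doxycycline, and compare both routes. Treat these doses as starting points.

1. Titrate aTc in both strains at pH 4 to 5, checking growth and tag expression. Confirm construct stability without selection.
2. Allocate nine mice per strain: three vehicle, three gavage and three drinking water. House groups separately because of coprophagy.
3. Gavage about 10^8 CFU and allow five to seven days, following fecal counts. Use Lactobacillus-free mice if possible, since residents compete.
4. Gavage 100 µg aTc in 100 to 200 µL and harvest four to six hours later. Alternatively, supply 100 µg/mL in foil-wrapped bottles for 48 hours, refreshing daily and recording intake. I expect water to give steadier exposure.
5. Rinse the forestomach gently and divide it for plating with and without selection, RT-qPCR, anti-tag western and unpermeabilized surface staining.

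Compare signal per bacterium, and spike induced culture into control homogenate to check detection.

If both strains retain the construct but stay negative, induce freshly recovered cells in MRS. Success there points to delivery or low activity in vivo, so try longer dosing next. If only the mutant fails despite good counts, folate limitation may be restricting protein synthesis, which rich MRS could mask. Check in a follow-up by also inducing soon after inoculation, since an early response that later disappears suggests the cells have become quiescent.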